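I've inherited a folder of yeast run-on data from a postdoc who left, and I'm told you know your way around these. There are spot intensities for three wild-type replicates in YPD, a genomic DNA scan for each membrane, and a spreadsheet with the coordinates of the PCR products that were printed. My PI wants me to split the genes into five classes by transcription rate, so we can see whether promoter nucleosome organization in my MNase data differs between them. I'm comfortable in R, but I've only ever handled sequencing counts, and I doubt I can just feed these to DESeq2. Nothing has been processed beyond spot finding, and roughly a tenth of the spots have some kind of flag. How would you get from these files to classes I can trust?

I would divide each run-on signal by its genomic DNA signal, combine replicates on a log scale, correct any length bias and cut into quintiles. Use limma, since DESeq2's count model doesn't suit intensities.

1. Match each run-on to its membrane's genomic scan, and plot signal and background by position to reveal gradients and smears.

2. Decode the flags. Set damaged, saturated or bleed-over spots to missing, but keep those flagged only as faint if their genomic signal is good, or you will lose your lowest class.

3. Correct background with backgroundCorrect using normexp and a small offset. Drop probes whose genomic signal is under about twice background, because weak denominators produce false high rates.

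4. Calculate log2(run-on/genomic DNA). This approximates polymerase density, a relative rate if elongation speed is similar across genes, so don't divide by length again.

5. Map the PCR products to the assembly used for your MNase data. Remove dubious ORFs, Ty elements, overlapping genes and probes that cross-hybridize, and adjust for the uridine fraction of the probed transcript. These double-stranded probes also detect antisense transcription.

6. Median-center the replicates and inspect MA plots. I would hope for correlations around 0.85 or better. Average genes with at least two good values.

7. Plot the averages against ORF length, since run-on arrays tend to favor short genes even after genomic DNA normalization. Use published coding-region Pol II ChIP in YPD, which lacks the run-on labeling step, as your best estimate of the real trend. Convert both log2 datasets to z-scores over shared genes and fit loess against length for each (span 0.2), separately for whole-ORF and partial probes. Unless the curves already agree, subtract their difference (run-on minus ChIP) from the run-on z-scores. Removing only the step between probe designs leaves short genes ranked too high. Check that the corrected trend follows ChIP with no extra step.

8. Assign quintiles with dplyr::ntile, then repeat for each replicate with the same correction. Moves between neighboring classes are normal, but jumps of two or more mark unreliable genes. If the bottom two classes are both near background, merge them.

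Glycolytic and retained ribosomal protein genes should rank near the top, with GAL and sporulation genes near the bottom. Align the MNase profiles on transcription start sites, then repeat without ribosomal protein genes, whose distinctive promoters can dominate the top class.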